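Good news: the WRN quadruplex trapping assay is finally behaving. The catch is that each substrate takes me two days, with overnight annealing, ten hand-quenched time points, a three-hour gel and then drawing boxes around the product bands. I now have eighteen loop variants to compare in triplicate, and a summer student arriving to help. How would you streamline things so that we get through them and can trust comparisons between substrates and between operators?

I would batch the work and change the chemistry as little as possible.

- Anneal all eighteen together, freshly for each replicate. Check each on a native gel for slow intermolecular bands, which vary with sequence.
- Refit existing data using six time points, including zero. If the rates hold, use those, quenching with a multichannel pipette.
- Run six variants plus a reference daily on parallel gels, each with trap-only and fully annealed controls. That makes nine assay days.
- Randomise variants across days, with both of you handling every variant, using single-use aliquots of one WRN prep.
- Replace boxes with lane profiles, a fixed background rule and one script tracking every band as a fraction of the lane. Where intermolecular quadruplex is present, fit loss of the intramolecular band, because either form could be supplying the product. Otherwise, product fraction is adequate.

Have the student run the reference first until your rates agree within about 20%, and independently quantify one shared gel. Report rates and amplitudes relative to each day's reference, saving ten-point courses for unusually fast or slow variants.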